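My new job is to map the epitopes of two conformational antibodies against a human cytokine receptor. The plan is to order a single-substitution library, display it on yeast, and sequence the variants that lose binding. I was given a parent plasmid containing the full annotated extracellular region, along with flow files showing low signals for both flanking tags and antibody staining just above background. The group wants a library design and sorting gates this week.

A loss-of-binding map needs a parent that binds well. With mine near background, nearly every variant would look like an escape, and no gate would fix that.

Before ordering, I should question where the insert ends. Annotation follows membrane topology, so it may include a short hydrophobic stretch past the fold. That stretch, or a leftover native signal peptide, can pull down both tags and nearly wipe out conformational binding. I only know of evidence from one protein, so I need a direct test.

I will mark hydrophobic ends on the predicted structure and build versions with and without them, leaving structural cysteines intact. Since the epitopes are unknown, I must check that both antibodies bind the shorter version. After three independent inductions, I will divide each tag and antibody geometric mean by the trimmed value. If the original falls short on both tags and on binding, the trimmed version becomes my parent.

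If tags recover but binding stays poor, I will stabilize the trimmed construct first. The library and gates come after that.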